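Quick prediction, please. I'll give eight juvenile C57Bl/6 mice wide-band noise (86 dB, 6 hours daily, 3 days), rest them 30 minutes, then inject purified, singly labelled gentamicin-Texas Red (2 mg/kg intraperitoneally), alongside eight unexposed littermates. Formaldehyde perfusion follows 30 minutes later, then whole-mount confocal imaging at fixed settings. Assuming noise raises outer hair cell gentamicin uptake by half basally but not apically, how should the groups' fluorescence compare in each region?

Fixed-tissue imaging of a tracer relies on the tracer staying in the cell and on its brightness tracking its amount. Singly labelled gentamicin retains free amines that formaldehyde can crosslink, and purification removes free dye. Texas Red is fairly insensitive to pH, and this low dose with a 30-minute uptake should be well short of saturating entry or causing appreciable self-quenching.

The tag does make the molecule larger and less positively charged, which could alter its entry. However, the conjugate remains a cation that crosses the stria vascularis and enters hair cells mainly through transduction channels, as gentamicin does. Any constant difference in efficiency cancels between groups. To change the comparison, noise would have to act mainly on a route that only one form uses, which is unlikely given their shared pathway. This moderate exposure should also leave outer hair cells largely intact, and juveniles precede the strain's age-related hair cell loss.

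Basal outer hair cells should therefore be roughly 1.5 times as bright in exposed mice as in littermates after background subtraction, while apical cells should be about equally bright in both groups. The comparison should be made within each region, since the base normally takes up more than the apex.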